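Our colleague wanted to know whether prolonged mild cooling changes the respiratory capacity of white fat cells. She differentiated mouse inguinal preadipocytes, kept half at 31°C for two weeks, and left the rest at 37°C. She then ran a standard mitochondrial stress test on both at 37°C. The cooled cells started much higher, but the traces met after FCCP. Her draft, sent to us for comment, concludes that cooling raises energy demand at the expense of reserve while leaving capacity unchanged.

Most of us would also have begun with one run at 37°C, since it treats both groups alike. However, warming appears to drive cool-adapted adipocytes close to their ceiling, and it speeds up the controls too. A higher maximum that is plain at 31°C can vanish, while the basal difference survives at both temperatures. Her traces could thus come from cells that have gained capacity.

The essential revision is to assay both groups at 31°C as well.

1. Prepare a plate containing both groups for each assay temperature. Cut plate halves can be cultured separately and rejoined.
2. Equilibrate each plate at its assay temperature for about 90 minutes without CO2.
3. Titrate FCCP in each of the four conditions, beginning with 1 µM. Record initial, peak FCCP and rotenone/antimycin rates.
4. Subtract the last rate from the first two, well by well, to obtain basal and maximal respiration. This background may be higher in adapted cells at 31°C.
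5. Normalize to DNA, because cell numbers drift over two weeks. Take maximal minus basal as spare capacity.
6. Compare groups within each assay temperature, and test the culture-by-assay temperature interaction for each parameter. Suspect masking if basal divided by maximal approaches one in the warmed cells.
7. Corroborate any gain with the mitochondrial-to-nuclear DNA ratio, respiratory complex subunits, and ADP-stimulated respiration in isolated mitochondria.

The evidence for this effect comes from a single laboratory, and what caps the maximum is unknown, so her own measurements must decide the matter. Meanwhile, the draft should read: "Basal respiration increased. Maximal respiration was similar when assayed at 37°C, a condition that can mask an increase. Effects on capacity and reserve remain unresolved."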